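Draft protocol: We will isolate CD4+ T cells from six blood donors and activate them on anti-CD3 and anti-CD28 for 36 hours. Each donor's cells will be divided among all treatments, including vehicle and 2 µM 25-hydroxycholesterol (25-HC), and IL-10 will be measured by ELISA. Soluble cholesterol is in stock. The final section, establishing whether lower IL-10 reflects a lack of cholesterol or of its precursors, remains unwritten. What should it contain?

Comments: Donor variation in IL-10 is large, but each donor serves as their own control here.

The harder issue is separating a product from its precursors. Replacing the product does that only while the precursors remain cut off. If the replacement reopens the route, both may become available together, and recovery cannot tell you which mattered.

Adding your cholesterol should bring IL-10 back, inviting the claim that precursors are dispensable. In activated human CD4+ T cells, however, it can also bring back the SREBP-2 target transcripts repressed by 25-HC, by an unknown mechanism. The rescue may thus abolish the very inhibition it was meant to circumvent. Write the section as follows.

1. Treat each donor's cells with vehicle, 25-HC, cholesterol alone and both, saving supernatants and RNA.
2. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four. Calculate 2^(−ΔCt), where ΔCt is target Ct minus reference Ct, and divide by the donor's vehicle value.
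3. Test the need for pathway activity separately, using atorvastatin titrated around 5 µM, with and without 250 µM mevalonate.
4. Call the cholesterol rescue a probable bypass only if the transcripts remain low. If they rise with IL-10, state that cholesterol counteracted 25-HC, and keep the precursors under consideration.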